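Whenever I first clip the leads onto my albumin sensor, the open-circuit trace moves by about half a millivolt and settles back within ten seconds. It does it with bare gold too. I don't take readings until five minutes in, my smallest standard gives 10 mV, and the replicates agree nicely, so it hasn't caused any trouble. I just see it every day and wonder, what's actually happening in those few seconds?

You're most likely watching the electrode recover from a tiny kick of charge delivered when you connect it. That's normal, and seeing it on bare gold fits, because it needs no protein layer.

1. Before you connect, the gold sits at a potential where slow background reactions, such as those involving dissolved oxygen, balance to give no net current. The metal and the ions next to it form the electrical double layer, which behaves like a small capacitor.

2. The lead and amplifier input have their own capacitance and have been floating at some other voltage, as have you. When the clip touches, a little charge flows into or out of the gold. Very little is needed: on an electrode with one microfarad of capacitance, half a nanocoulomb gives half a millivolt.

3. Once connected, the instrument draws almost no current. The displaced potential slightly unbalances those background reactions, which remove the extra charge and bring the electrode back to where it was. The recovery time is set roughly by the interface's capacitance multiplied by its resistance to charge transfer. For example, one microfarad and a few megohms give a few seconds.

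Clipping on can also jiggle the electrode and stir the liquid beside it, which produces a similar brief disturbance, so you may be seeing a little of both.

Your five-minute wait is thirty times longer than the whole transient, so it has gone well before you take a reading, and you can carry on exactly as you are.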